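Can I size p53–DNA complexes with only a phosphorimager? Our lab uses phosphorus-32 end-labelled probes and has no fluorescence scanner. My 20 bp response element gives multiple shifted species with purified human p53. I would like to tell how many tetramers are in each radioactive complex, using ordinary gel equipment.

Yes, try exposing an SDS gel of mildly fixed complexes. Native shifts depend on charge and shape as well as mass, whereas SDS separates fixed oligomers roughly by size. The useful surprise is that a short duplex can remain with p53 through the run, although glutaraldehyde is poor at reacting with double-stranded DNA.

After 15 minutes of binding at 25°C, add fresh glutaraldehyde to 0.025% and wait 20 minutes. Load in SDS buffer, unheated, on a 4–12% MOPS gel. Run at 150 V and 4°C until the 50 kDa marker is three-quarters down. Free probe may run off, so treat the tank buffer as radioactive. Mark the standards, expose the wrapped gel, then stain it for protein and align the images.

Radioactivity around 260 kDa indicates a tetramer carrying DNA, and each further 200–250 kDa suggests another tetramer. The duplex itself contributes only about 12 kDa.

The evidence comes from dye-labelled probes, so verify yours with fixed, unfixed and probe-only lanes. Only the fixed lane should have a radioactive ladder. Recovery is unknown, which rules out measuring affinity this way.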